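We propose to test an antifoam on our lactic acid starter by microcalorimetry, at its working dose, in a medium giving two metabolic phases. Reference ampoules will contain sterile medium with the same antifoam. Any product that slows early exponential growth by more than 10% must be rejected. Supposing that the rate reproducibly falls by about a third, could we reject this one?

Heat from the antifoam itself is no concern, since the references subtract it.

I did pause over the use of one rate for a many-part response, because opposing contributions can erase each other. Neurons firing at opposite points of a stimulus cycle, for instance, look unresponsive when their timings are averaged. Likewise, an inhibitor can shift maximal rate and nutrient affinity in compensating directions, or act mainly on a later phase. Exposing that takes a plot of heat flow against cumulative heat, with both parameters fitted per phase.

Such concealment may occur here, but it threatens a finding of no effect. Your rule concerns early growth itself, and no further change could undo a slowing already observed. Fit the early exponential rates as proposed and compare them with untreated controls. If they fall by a third, reject the antifoam.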